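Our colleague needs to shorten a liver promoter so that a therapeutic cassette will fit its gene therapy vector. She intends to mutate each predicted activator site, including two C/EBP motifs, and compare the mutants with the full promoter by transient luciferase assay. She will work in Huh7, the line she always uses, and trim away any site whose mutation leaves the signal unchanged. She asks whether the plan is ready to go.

I would add a second cell type before anything is trimmed. A site can be important in one line and almost invisible in another. With the HPV18 and HPV33 control regions, an activating C/EBPβ-site mutant is about four times weaker than wild type in HeLa and nearly unchanged in C33A. Adding extra factor would not expose that problem, since LAP overexpression stimulates the HPV33 promoter in C33A anyway. Huh7 may well reveal her sites, but relying on it alone risks discarding sequence that the liver needs.

The viral result is not the same in every laboratory, so she should let her own cells settle the matter. I suggest about three independent transfections of the full and mutant promoters in Huh7 alongside primary hepatocytes. Ideally, a known activating C/EBP-site mutant and its wild-type partner would confirm that the hepatocytes respond. She should calculate each mutant's relative activity within each cell type before setting replicate numbers.

Sites that matter in Huh7 can be studied there. Those that matter only in hepatocytes should be measured in hepatocytes, recorded as dependent on cell type, and kept in the vector.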